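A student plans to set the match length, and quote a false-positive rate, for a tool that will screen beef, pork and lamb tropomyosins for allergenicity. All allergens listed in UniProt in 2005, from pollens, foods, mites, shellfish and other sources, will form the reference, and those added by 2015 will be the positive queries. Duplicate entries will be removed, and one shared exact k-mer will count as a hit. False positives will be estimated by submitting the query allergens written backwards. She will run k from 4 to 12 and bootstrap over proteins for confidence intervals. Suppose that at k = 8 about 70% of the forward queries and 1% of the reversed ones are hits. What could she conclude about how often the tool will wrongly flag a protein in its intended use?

The obvious reading is that k = 8 detects about 70% of new allergens while wrongly flagging only 1% of harmless proteins.

That requires reversed sequences to behave like the harmless proteins she will screen. Reversal preserves length and composition but destroys homology, so it estimates chance matches between unrelated sequences. Her targets are related to the reference: tropomyosin is a major allergen of shellfish and mites, and mammalian tropomyosins, although rarely allergenic, share roughly 55–60% identity with those proteins. Conservation is concentrated in certain stretches, and just one run of eight identical residues triggers a hit. Beef, pork and lamb tropomyosins are also nearly identical to one another, so they will probably all be flagged together. Bootstrapping cannot correct an unrepresentative negative set.

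The 1% therefore describes only background matching, and the false-positive rate in her intended use could approach 100%. She should choose k and measure errors using real non-allergenic vertebrate tropomyosins alongside allergenic ones, accepting that no single-match length may separate them well.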